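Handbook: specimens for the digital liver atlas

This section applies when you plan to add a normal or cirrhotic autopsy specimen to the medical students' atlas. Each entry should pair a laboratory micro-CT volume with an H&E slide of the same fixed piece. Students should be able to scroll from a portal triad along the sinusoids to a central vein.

Scanning an ordinary wax block without optimization shows only coarse liver architecture.

1. Pilot a narrow paraffin core with long exposures, drift correction and phase retrieval, because optimization can reveal nuclei.
2. Compare it with a stained section, since success varies among laboratories.
3. If sinusoids remain indistinct, freeze-dry adjacent fixed, unstained tissue. On visual inspection, this reveals sinusoids and some nuclei while preserving histology.
4. Measure before and after, because sparse data suggest only about 30% of the volume remains.
5. Use dried specimens if they are clearer and the shrinkage is acceptable. Otherwise, keep paraffin.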